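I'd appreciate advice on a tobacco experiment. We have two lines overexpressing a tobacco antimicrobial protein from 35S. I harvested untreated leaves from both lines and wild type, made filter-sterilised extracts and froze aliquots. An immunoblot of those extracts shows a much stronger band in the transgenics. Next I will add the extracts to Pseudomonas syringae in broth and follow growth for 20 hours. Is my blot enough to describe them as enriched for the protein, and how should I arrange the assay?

An expression measurement describes tissue in the state in which it was harvested. That causes trouble when healthy leaves stand in for Pseudomonas-infiltrated ones, where both 35S output and native expression may change. The direction varies between labs, so an experiment in infected leaves needs its own check.

Your bacteria meet only a cell-free extract, and you blotted the very material you will test. Your blot is sufficient, provided loading was equal and the bands were unsaturated.

1. Adjust all extracts to the same total protein concentration in the same buffer.
2. Prepare a dilution series of each, using extracts from separate plants as replicates.
3. Add the same starting density of bacteria to every test well.
4. Include bacteria with buffer alone, plus extract without bacteria as an absorbance blank.
5. Compare blank-corrected growth for each line with wild type at matching dilutions.

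If both lines give stronger, dose-dependent inhibition, report that the enriched extracts inhibit growth in broth more than wild-type extract does.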